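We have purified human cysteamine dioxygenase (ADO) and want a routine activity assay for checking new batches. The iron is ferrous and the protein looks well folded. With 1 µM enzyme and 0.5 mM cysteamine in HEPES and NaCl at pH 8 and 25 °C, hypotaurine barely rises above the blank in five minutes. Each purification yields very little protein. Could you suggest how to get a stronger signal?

Most people would add more enzyme, but plain buffer may be wasting much of its activity. Try concentrated glycerol first. At 55%, it raises mouse ADO's kcat/KM roughly sevenfold, apparently by helping cysteamine bind ferrous iron through both thiolate and amine. The human enzyme's response needs checking, so compare initial hypotaurine formation at 0, 40 and 55% by volume, with gentle aeration and matching blanks and standards. A few percent will do little, and sucrose, PEG-200 and bovine serum albumin inhibit the mouse enzyme. Adopt the best concentration for every batch, counting glycerol from the stock.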